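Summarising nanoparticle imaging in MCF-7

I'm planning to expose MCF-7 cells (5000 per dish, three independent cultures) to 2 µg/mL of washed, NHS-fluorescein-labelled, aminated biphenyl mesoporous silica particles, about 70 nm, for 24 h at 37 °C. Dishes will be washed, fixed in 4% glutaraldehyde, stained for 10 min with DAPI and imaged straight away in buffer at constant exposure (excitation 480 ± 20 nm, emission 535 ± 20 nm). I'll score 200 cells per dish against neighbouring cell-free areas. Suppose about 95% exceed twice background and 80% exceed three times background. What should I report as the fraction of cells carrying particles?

I first need to know what, besides fluorescein, could make a cell brighter than the bare dish beside it. DAPI and the biphenyl framework absorb in the ultraviolet and should contribute little with 480 nm excitation. Washing the particles should remove most free dye, and native flavin fluorescence is usually modest.

The fixative is a different matter. Glutaraldehyde reacts with cellular amines to form conjugated products that fluoresce strongly in the green. At 4%, with no quenching, I would expect it to light up essentially every cell. Cell-free areas have little protein to react with, so they cannot correct for this. The glow need only reach two or three times an empty background to produce these scores, which it could readily do. Constant exposure would simply reproduce it in every dish.

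I also expect some aminated particles to stay on the cell surface through the washes. That is acceptable for counting cells carrying particles, although claiming internalisation would need optical sections with a membrane marker.

So I would report neither 95% nor 80% as the fraction carrying particles. Uptake may well be extensive, but particle-free cells could give similar numbers, and this design cannot recover the true fraction. I would image live or fix in fresh, methanol-free formaldehyde, process particle-free cells identically, and report the percentage of exposed cells above, say, the 99th percentile of those controls. If glutaraldehyde is essential, I would use much less, quench with sodium borohydride and still set the threshold from matched particle-free cells.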